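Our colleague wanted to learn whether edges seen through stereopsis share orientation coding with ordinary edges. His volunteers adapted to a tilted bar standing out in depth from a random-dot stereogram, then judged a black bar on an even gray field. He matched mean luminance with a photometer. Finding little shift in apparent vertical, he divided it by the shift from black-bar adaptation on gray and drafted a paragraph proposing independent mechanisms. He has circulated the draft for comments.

An aftereffect can shrink when the background changes between adaptor and test, even if that background is irrelevant to the task. These volunteers went from dense dots to an empty field, so the draft's conclusion does not yet follow. Photometry cannot remove that difference. The ratio also retains it, because only the denominator came from matching backgrounds.

The essential repair is to draw the black bar on fresh random dots with the adaptor's dot size, density, luminances, background disparity and aperture. Omit the disparity step so that no depth contour survives.

Add a version with dots cleared from around the bar, to check whether contact with them matters. For a 0.1° bar, start with a corridor of 0.5° and roughen its borders by up to 0.3° so that they form no contour. Then supply two mismatches at equal mean luminance, namely the existing gray and a plainly different texture, such as short dashes. Equate the dashes' coverage with that of the cleared-dot version, and scatter them so that gaps give no hint of tilt.

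Each background needs its own unadapted measurement, and adaptation order should be counterbalanced. With x as bar orientation, fit P(clockwise) = 1/(1 + exp(−a(x − b))) and subtract that background's baseline b from its adapted b. Test the matched-minus-mismatched difference within volunteers, showing bar-to-bar adaptation alongside for scale.

Inspect a as well, since dots that merely obscure the bar would flatten the curve. If feasible, pair two textures in all four adaptor and test combinations. An advantage for both matches supports similarity, whereas a peak with a prominent adaptor and a faint test supports salience.

Support for this design is thin, and applying it to stereograms is an extrapolation. He should measure the gain himself, pilot any change of bar contrast or polarity, and withhold the claim of independence until then.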